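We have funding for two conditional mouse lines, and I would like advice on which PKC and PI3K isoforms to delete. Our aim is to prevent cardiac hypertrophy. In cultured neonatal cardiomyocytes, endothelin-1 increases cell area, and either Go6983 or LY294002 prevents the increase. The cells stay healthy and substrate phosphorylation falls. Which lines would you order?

Hold the order, because neither kinase is established. Both compounds reportedly affect L-type calcium channels, which could explain both results even with healthy cells, consistent repeats and reduced phosphorylation. First repeat the area measurements with unrelated inhibitors of each kinase, confirming sustained suppression. For PI3K, replenish wortmannin and follow phospho-Akt. Add activators alone to assess sufficiency, and titrate nifedipine and diltiazem separately. Choose isoforms only where independent perturbations agree. If only the channel blockers reproduce the block, check channel knockdown and whether your original compounds lower calcium entry before buying mice.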